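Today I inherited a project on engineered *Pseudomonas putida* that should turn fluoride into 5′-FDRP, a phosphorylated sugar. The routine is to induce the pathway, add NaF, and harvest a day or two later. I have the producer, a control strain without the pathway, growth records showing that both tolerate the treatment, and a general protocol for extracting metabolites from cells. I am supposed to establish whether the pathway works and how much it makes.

My instinct says that a charged metabolite belongs in the pellet, but that presumes sound membranes and no exporter. The growth records establish neither. Fluoride can leave some cells permeable while the culture grows normally, and in this host I should expect most 5′-FDRP in the medium.

The supernatant therefore gets priority, with calibration below one micromolar. I will also analyze the wash and the cells, adding standard to spare pellets before extraction so that I do not mistake poor recovery for absence.

Concentration times volume over recovery gives me each amount, which I will put on a common culture volume. I will report the total per dry weight and the proportion found in the medium. If the pellet signal is too small to quantify, substituting the quantification limit makes that proportion a minimum.

After a day, I will stain both strains with propidium iodide, comparing NaF with matched NaCl and no addition, per unit of cell density. Even clear damage would not prove how the product gets out, so I will leave that question open.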